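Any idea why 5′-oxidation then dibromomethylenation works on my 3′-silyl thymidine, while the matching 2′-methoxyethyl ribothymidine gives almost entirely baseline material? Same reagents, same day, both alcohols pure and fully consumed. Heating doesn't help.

My best bet is the unprotected base. The 2′-substituent favors a C3′-endo pucker, which may let the base attack the aldehyde. That mechanism is unproven, so pilot N3-benzoylation on your compound.

Mask the 5′-hydroxyl with dimethoxytrityl, then benzoylate (1.5 equivalents of benzoyl chloride, 1.8 of diisopropylethylamine, pyridine, 3–4 hours). Detritylate with 3% trichloroacetic acid in dichloromethane containing triethylsilane, watching for silyl loss with TBS. Confirm the NH is gone, then oxidize. Ammonia removes the benzoyl later.

The aldehyde could also be hydrated, consuming ylide and generating HBr. If its proton signal near 9.7 ppm is weak in dry solvent, coevaporate three times with toluene and use it immediately. Run LC-MS on the baseline material: a triphenylphosphine-containing nucleoside indicates an adduct, while loss of 114 suggests TBS cleavage (238 for TBDPS).

Premix 2 equivalents of CBr₄ and 4 of PPh₃ in dichloromethane at 0 °C, add the protected aldehyde and stir for two hours at room temperature. If silyl is lost, add it with 2 of triethylamine at −78 °C and warm to 0 °C. If you ultimately want the alkyne, Ohira-Bestmann is the fallback.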